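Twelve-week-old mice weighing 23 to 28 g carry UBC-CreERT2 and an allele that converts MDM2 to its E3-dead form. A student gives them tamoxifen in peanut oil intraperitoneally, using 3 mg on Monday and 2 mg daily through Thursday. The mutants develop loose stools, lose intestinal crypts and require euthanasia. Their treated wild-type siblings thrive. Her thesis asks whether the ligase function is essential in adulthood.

Calling the function essential would blame the allele alone for illness that may also require the injection. Consider how the outcome develops. Recombination impairs p53 degradation, leaving cells primed. Meanwhile, oily tamoxifen sits beside the intestine, where it is suspected of supplying an activating stress. Siblings get the stress without the priming, and mutants get both. The missing condition is priming without the abdominal stress.

She can create it by giving the same schedule subcutaneously, under an approved protocol, to a few mutants and Cre-positive wild-type siblings. At 20 mg/mL, that means 150 µL once and 100 µL on three further days, at rotating back sites checked for leaks.

She should weigh daily and inspect gut sections 5 and 10 days after starting. Since failed induction would also produce survival, she must confirm p53 buildup and comparable switching by allele-specific PCR, repeating the PCR at the end.

If equally recombined mutants survive, the earlier lethality depended on route. Existing evidence involves few animals, so her own comparison should decide the claim.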